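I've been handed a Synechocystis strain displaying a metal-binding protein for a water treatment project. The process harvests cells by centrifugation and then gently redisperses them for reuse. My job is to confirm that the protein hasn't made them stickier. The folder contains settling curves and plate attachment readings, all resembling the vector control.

Our harvest packs cells together, and nothing in this folder tests that. They could stay separate while floating yet cling once compressed.

I'll spin matched suspensions identically, retain the liquid, and roll the unbroken pellets at 33 rpm. Vortexing would destroy what I need to measure. I'll plot turbidity near the surface over two hours in three independent runs, where a smaller area means slower dispersal.

I have no validated settings for cyanobacteria, so I'll first find a spin giving gradual control release. Afterwards, I'll mix each tube completely to check for equal biomass.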